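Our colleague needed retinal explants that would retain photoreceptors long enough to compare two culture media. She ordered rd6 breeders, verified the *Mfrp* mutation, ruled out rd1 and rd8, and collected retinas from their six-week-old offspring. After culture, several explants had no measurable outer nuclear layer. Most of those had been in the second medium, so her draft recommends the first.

Those photoreceptors may have been gone before dissection. Purchased rd6 lines can carry *Pde6b* rd10, whose homozygotes lose that layer by six weeks. Her rd1 result covers exon 7 and says nothing about rd10 in exon 13. She should sequence that exon for c.1678C>T in the founders and saved donor tissue, then repeat using offspring of noncarriers. OCT at four and six weeks, before harvest, would also flag degeneration from untested mutations. Only one colony supports this warning, so she needs those genotypes before blaming either inheritance or the medium.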